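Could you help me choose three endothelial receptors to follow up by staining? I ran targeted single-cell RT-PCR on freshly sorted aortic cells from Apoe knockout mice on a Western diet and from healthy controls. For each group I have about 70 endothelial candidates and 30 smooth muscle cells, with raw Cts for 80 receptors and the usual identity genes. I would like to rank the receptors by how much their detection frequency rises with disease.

Your ranking depends on which cells you count as endothelial, so settle that first. Preamplification can reveal faint Myh11 throughout fresh aortic endothelium, and demanding its absence could empty both groups. Evidence for this is limited, so look at your own distributions.

Using intron-spanning assays and verified single cells expressing Gapdh and Hprt, plot Myh11 Ct for candidates beside smooth muscle. If candidates are broadly weak, put a cutoff midway between the medians, provided there is a clear gap. Retain Cdh5-positive cells with later Cts or no signal, flag overlaps, and drop Ptprc-positive cells. Confirm that retained cells generally express Gpr116 and Eltd1, with Lgr6 and Mrgprf low or absent.

Check each condition separately and tally its losses. Atherosclerosis lowers endothelial Cdh5, Pecam1 and Gpr116, as well as muscle Myh11 and Lgr6, so healthy thresholds may misclassify diseased cells.

Now rank the changes in detection frequency. Choose three receptors that rise consistently across mice, survive moving the cutoff by one or two cycles, and do not track leftover Myh11.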